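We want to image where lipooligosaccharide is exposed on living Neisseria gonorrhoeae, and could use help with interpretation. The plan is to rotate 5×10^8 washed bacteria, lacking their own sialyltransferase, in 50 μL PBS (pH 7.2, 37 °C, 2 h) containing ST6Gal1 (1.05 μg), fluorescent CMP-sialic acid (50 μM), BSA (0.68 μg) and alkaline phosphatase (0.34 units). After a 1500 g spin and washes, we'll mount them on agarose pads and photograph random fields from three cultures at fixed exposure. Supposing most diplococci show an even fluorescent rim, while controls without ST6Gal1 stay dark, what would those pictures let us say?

The useful feature of this design is that the bacteria have no sialyltransferase of their own, and the one you supply is too large to cross an intact outer membrane. Labelling should therefore occur where ST6Gal1 can reach terminal N-acetyllactosamine from outside, which on gonococci chiefly means the lacto-N-neotetraose chain of lipooligosaccharide (LOS).

Since you want a picture of living cells, it is reasonable to ask whether the labelling itself injures them. To mislead you, it would have to disrupt the envelope or rearrange LOS in most of the population, and nothing in the mix is likely to do that. It contains no detergent, copper or reactive coupling reagent. ST6Gal1 is at only about 20 μg/mL, BSA is a carrier, and the phosphatase is there to remove inhibitory CMP. Gonococci also normally carry sialic acid on this same galactose in the host. Your linkage and dye differ, but they sit at the outer tip of the sugar chain, away from the lipid that holds the membrane together. Two hours in PBS can reduce gonococcal colony counts, so the images are not a measure of percentage viability. However, the LOS was in place before incubation, and extensive autolysis would give ghosts and debris instead of mostly well-formed diplococci.

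You could therefore say that enzyme-accessible LOS is distributed around the whole surface of most cells in your unfixed, live preparation, with no obvious polar or patchy concentration at the roughly 250 nm resolution of light microscopy. The dark controls show that the rim depends on enzymatic transfer, excluding simple dye sticking, uptake or autofluorescence as its source. Random fields from three cultures at fixed exposure make that pattern representative. Report the fraction of diplococci with a rim in each culture, alongside a few intensity profiles around the perimeter and identically scaled control images.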